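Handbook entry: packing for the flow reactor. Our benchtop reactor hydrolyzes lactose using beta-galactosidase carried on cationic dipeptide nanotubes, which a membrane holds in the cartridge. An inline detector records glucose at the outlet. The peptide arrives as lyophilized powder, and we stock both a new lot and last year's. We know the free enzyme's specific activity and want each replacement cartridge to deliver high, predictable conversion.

Most people would dissolve the powder in enzyme solution and let the tubes grow. That exposes the enzyme to unassembled peptide, which can inhibit it even when finished tubes are harmless. Stored powder may be partly assembled, so last year's lot could work while the new one disappoints. Build and purify the tubes before the enzyme meets them.

1. Assay enzyme alone, with freshly dissolved peptide, and with isolated tubes at equal peptide concentration. This inhibition is established only for RubisCO with a few related peptides, so it needs checking here. If monomer is harmless, mixing everything together remains an option.
2. Confirm that the enzyme is negatively charged in the running buffer, because binding appears to be electrostatic.
3. Briefly sonicate 10–20 mM peptide in enzyme-free buffer and leave it for three days at room temperature. Storage alone assembles it too inconsistently.
4. Spin at about 400,000 g for one hour at 4 °C, discard the supernatant, and resuspend in fresh buffer. This step matters most, because monomer remains even after tubes form.
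5. Add a range of enzyme concentrations to about 0.8 mg/mL tubes, since overloading can cause precipitation. Incubate for 16–20 hours at 4 °C.
6. Spin an aliquot for five minutes at 8,000 g, where a pellet suggests precipitation. Collect the rest at high speed and resuspend it.
7. Divide total pellet activity by that of a matched free-enzyme control to obtain recovery. Divide pellet activity by the product of free-enzyme specific activity and scaffold mass to obtain active loading, which guides how much to pack.
8. Measure supernatant protein and activity to distinguish uncaptured enzyme from captured but inactive enzyme.
9. Confirm retention through washes with up to 300 mM salt, because flow strips weakly bound enzyme. Repeat with independent lots, examining any that disagree by electron microscopy.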